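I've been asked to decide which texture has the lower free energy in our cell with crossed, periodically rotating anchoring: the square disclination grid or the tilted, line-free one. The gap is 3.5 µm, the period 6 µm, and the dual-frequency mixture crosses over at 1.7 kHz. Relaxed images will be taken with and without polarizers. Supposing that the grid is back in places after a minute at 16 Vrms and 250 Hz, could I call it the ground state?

Fine lines can be missed between crossed polarizers, but the unpolarized images cover that.

My real difficulty is that I'd be treating the state after release as a free choice between two textures. With a barrier between them, the outcome can reflect where the system started. A strong field probably leaves a remnant of the starting structure, which then has a head start.

I'd be starting from the grid, and standing the bulk upright needn't remove it. Low-frequency drive alone can let even a metastable grid partly return. So those patches wouldn't establish the energy ranking, and I could get it backwards.

I need to destroy the lines before letting the cell choose. It happens that driving near the crossover stirs up strong director fluctuations that do this, although I can't be sure why they arise. I'll set 8 Vrms and lower the frequency from 5 kHz to 1 kHz over tens of seconds, watching for breakup and going more slowly if lines survive. I'll remain at 1 kHz until the cell is mostly vertical with no lines, then cut the drive and let it relax. If it stays clear over repeated cycles, the earlier patches were failed erasure. If grid still appears, I'll retune the sweep and look for anchoring defects before claiming anything about energies.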